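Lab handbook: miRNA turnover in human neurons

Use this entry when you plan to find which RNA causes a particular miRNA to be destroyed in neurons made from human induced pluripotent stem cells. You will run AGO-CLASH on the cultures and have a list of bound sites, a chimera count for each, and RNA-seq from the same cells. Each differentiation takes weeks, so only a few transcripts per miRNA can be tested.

1. **Set no abundance cutoff.** Counts from embryonic mouse tissue poorly predict which conserved, well-paired sites act as triggers in fibroblasts. Whether this holds in human or matched cells is unsettled, so allow for it here.

2. **Capture your miRNAs with biotinylated probes.** This substantially increases their chimeric reads.

3. **Filter UTR and noncoding sites by pairing and conservation.** Demand a perfect seed match, no more than seven consecutive mismatches after it, and at least six consecutive pairs in the miRNA's final 13 nucleotides. Both paired segments need positive vertebrate phyloP scores. Degradation usually requires extensive 3′ pairing.

4. **Rank by minimum free energy against the miRNA's 3′ region alone.** Keep the three most negative candidates expressed in the neurons, which makes the screen manageable.

5. **Locate several known triggers active in your cultures.** Counts have performed differently in different labs, so compare count and energy ranks before and after filtering. If only energy recovers them, use energy. If counts do, use both, retaining scarce, well-paired sites. If neither does, revisit depth, cell type and filters. This check favors filters modeled on known triggers and cannot explain a ranking's success.

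6. **Screen by CRISPRi.** Two guides must each raise the miRNA without raising its passenger strand, since a rise in both suggests increased production.

7. **Delete about 100–300 base pairs around each hit, with and without ZSWIM8.** The pathway requires this protein, so removing the main trigger should elevate the miRNA and lessen the effect of ZSWIM8 loss. Combine deletions if degradation continues, because a dominant trigger can hide a minor one.

Is this sure to work? No. Energy ranking isn't proven superior, most candidates fail, and many miRNAs yield nothing. The filters also miss triggers with little 3′ pairing, which occur in flies. Budget for negatives, and screen all three candidates in one differentiation.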